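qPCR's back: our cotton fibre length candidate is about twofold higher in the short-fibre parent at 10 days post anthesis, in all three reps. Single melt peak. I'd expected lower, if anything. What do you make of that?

I'd take it as probably real, and it doesn't count against your candidate. The gene could restrain elongation or promote an early switch to secondary wall synthesis. The short-fibre parent might also be further along developmentally at 10 DPA, or be making more transcript to compensate for a faulty protein.

Twofold is only one cycle, though, and a single melt peak leaves three things to check:

- Your reference gene may differ between parents. Compare its raw Cq values at equal input, and normalise to two validated references, such as UBQ7 and PP2A.
- The primers may amplify both A and D homoeologues, which can melt identically. Check them against both subgenomes and redesign if needed.
- A variant under a primer could make the long-fibre parent read low. Run equal amounts of genomic DNA from both parents, and move the primers if the same gap appears. If it persists, suspect copy number. One homoeologue occasionally replaces the other, so Sanger sequence a genomic amplicon shared by A and D to see whether each parent has both.

If those pass and your reps were separate plants, run 5, 10, 15 and 20 DPA, tagging flowers on the same day at matched positions. A shifted peak suggests timing, while a consistent gap suggests a difference in expression level.

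Then test allele-specific expression in the F1. A twofold excess of the short parent's allele points to a cis difference, making the promoter worth sequencing. Equal expression suggests trans regulation, so I'd look at coding differences and neighbouring genes.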